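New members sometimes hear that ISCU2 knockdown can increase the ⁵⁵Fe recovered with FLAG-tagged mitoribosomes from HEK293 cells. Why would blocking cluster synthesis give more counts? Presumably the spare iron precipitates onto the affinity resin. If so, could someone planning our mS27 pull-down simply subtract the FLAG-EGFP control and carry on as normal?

Cells depleted of core assembly factors do accumulate iron, and the counts may rise, by an amount that isn't established. Aggregation on the resin is only one possible explanation. The iron might bind the ribosome itself, which subtracting FLAG-EGFP would not correct.

1. Run mS27 and EGFP pull-downs with and without verified ISCU2 depletion, because not all labs see the same response.
2. Measure ⁵⁵Fe in lysate and on resin, relative to input protein, and blot the complex. This separates changes in iron load from changes in yield.
3. Retain the ISCU2 test if bait counts decline with constant background and yield, since excess iron cannot cause a decline. If no measurement changes, seek separate evidence.
4. Disregard the test if bait counts persist or grow as lysate iron or background grows, because cluster loss could be hidden.
5. In that case, silence mS25 and bS18m together. They hold the clusters, though their loss also hampers assembly, so you won't pinpoint the binding site. If lysate ⁵⁵Fe stays near mock and bait counts approach the EGFP value, record the iron as particle-specific.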